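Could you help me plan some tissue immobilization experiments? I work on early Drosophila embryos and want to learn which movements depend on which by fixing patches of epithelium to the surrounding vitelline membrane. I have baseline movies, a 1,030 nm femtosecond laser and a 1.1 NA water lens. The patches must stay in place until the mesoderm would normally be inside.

Plan around focal depth, because it decides how long your patches hold.

First, at every target, step through depth until you find where the apical surface meets the vitelline membrane. Fire there, and find that level afresh as the surface curves away.

Second, resist aiming into the cells. Going only 2–5 μm deeper gives a patch that initially withstands pulling but later comes free and travels with its neighbours.

Finally, follow every patch through the whole invagination period. If one starts moving, end its analysis there and correct your focus in the next embryo.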